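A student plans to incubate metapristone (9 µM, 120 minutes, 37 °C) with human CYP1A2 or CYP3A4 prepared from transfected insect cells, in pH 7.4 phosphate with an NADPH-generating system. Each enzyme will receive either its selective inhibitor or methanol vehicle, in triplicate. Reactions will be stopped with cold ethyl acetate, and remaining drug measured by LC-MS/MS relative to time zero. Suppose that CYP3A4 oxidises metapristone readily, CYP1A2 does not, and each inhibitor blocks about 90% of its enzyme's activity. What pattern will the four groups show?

Because the assay measures disappearance of parent drug, any other route of loss could resemble CYP metabolism. Insect-cell membranes or NADPH-independent chemistry might consume some metapristone, but these preparations have very little endogenous drug-oxidising activity, and neutral phosphate at 37 °C is mild. Background loss would have to reach tens of percent to obscure a readily metabolised substrate, which is unlikely. It would also appear in both CYP1A2 groups and would not be expected to respond to a selective CYP3A4 inhibitor. It therefore could not plausibly create the enzyme-specific, inhibitor-sensitive difference being tested.

The long incubation deserves a calculation, since blocking 90% of activity does not necessarily preserve 90% of the drug. With roughly first-order loss, a vehicle reaction leaving 30% would have an inhibited counterpart leaving about 89%. If the vehicle reaction left only 5%, the inhibited one would leave about 74%. The contrast would disappear only if turnover were fast enough for a tenth of the enzyme activity to exhaust the drug too, requiring an uninhibited half-life of a few minutes or less sustained throughout. Recombinant CYP3A4 generally loses activity over two hours, making that unlikely at ordinary enzyme concentrations.

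The expected pattern is therefore substantial depletion in only one group, CYP3A4 with methanol vehicle. CYP3A4 with its inhibitor should retain much more metapristone, roughly 75–90% of the time-zero amount in the examples above. Both CYP1A2 groups should remain near 100%, with no meaningful difference between inhibitor and vehicle. That pattern would support metabolism by CYP3A4 and no appreciable metabolism by CYP1A2 under these conditions.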